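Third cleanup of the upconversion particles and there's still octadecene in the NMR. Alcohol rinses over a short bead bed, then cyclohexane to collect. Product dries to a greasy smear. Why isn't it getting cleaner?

My best bet is that the alcohol isn't dissolving the octadecene. It is barely soluble in methanol and only modestly soluble in ethanol, especially if wet, so it stays on the beads as an oil and comes off with the particles in cyclohexane. Repeating the cycle changes little.

In order of likelihood:

1. The rinse is too polar. On hydrophobic beads, load with methanol and wash with about two bed volumes, then extract with about half a bed volume of dry ethanol. The order matters because the oil film also holds the particles on the beads. This is a quantum dot recipe, so check the washings for your particles. Acetone dissolves octadecene much better but may release them too.
2. Oil is trapped inside the deposit. Load a quarter as much or lengthen the bed, and rinse slowly with a few minutes of soaking.
3. Some of the grease is oleic acid or oleate. Octadecene gives vinyl signals near 5.8 and 4.9 to 5.0 ppm, whereas oleate appears near 5.35 ppm, broadened when bound.

To tell the first two apart, run a small portion, follow your usual rinse with acetone and evaporate the fractions separately. Oil in the acetone implicates your rinse, so lengthen the ethanol wash as far as you can without losing particles. Clean washings with octadecene still in the product suggest trapping.

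If it persists, disperse in 2 mL of cyclohexane, add 8 mL of 1:1 acetone/ethanol, and spin at about 5,000 g for five minutes. Repeat twice, redispersing fully each time to release trapped oil. Even clean particles can dry waxy, so judge by the 5.8 ppm signal.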